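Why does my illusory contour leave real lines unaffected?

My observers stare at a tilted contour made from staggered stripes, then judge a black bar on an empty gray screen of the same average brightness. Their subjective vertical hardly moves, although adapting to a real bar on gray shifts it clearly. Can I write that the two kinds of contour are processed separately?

Tilt aftereffects depend partly on how alike the adapting and testing backgrounds are, even at equal brightness. Only your bar-to-bar condition keeps its background, so separate processing does not follow.

Retest with the bar on stripes copied from the adaptor, with the stagger removed and placed midway between the original positions. Keep gray and orthogonal lines as comparisons. For each background, subtract unadapted from adapted subjective vertical, then compare these shifts within observers. Modest transfer may emerge on the matching stripes. Evidence is sparse, so let that comparison establish its size.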